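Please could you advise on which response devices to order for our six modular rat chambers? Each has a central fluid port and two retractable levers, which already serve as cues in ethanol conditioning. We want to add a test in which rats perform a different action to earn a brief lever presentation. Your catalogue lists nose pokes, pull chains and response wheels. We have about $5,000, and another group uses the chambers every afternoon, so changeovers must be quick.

I'd order twelve nose pokes, two per chamber, plus a spare if the budget allows. One earns the lever presentation and the other measures nonspecific responding. Rats poke readily without shaping, and the action is distinct from lever pressing.

Your budget allows about $415 per installed unit, including extras, so request a quote covering:

- Twelve infrared nose pokes with cables and matching wall panels.
- Two free inputs per chamber, since additional interface hardware could push you over budget.
- Twelve removable, chew-proof covers, which a workshop could make if necessary.

Mount the pokes on the wall opposite the port and levers, well apart and at equal height, so that port checking doesn't produce stray responses. If the other group agrees, leave them wired in and covered except during tests. Changeover should then take a minute or two per chamber, and the holes stay novel. Otherwise, swap them for blank panels and use labeled plugs.

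Pull chains are better if spontaneous poking proves too high or your rats already have nose-poke training, but acquisition is slower. I'd skip wheels, which rats may turn for their own sake.

For the first test, try 30 to 40 minutes without ethanol, with each active poke earning about three seconds of lever access and the active side counterbalanced. With ethanol cues, a preference may appear only in later sessions, and only in rats that engaged the lever during training. Timing varies between labs, so check yours over about four daily tests before changing devices.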